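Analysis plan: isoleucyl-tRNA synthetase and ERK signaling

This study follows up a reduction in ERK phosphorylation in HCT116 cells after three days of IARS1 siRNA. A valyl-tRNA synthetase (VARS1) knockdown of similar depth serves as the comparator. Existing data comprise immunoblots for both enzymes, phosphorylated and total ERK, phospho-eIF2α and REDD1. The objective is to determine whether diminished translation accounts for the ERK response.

The primary measure will be directly assayed synthesis for each knockdown. Depletion depth does not predict it, and normal phospho-eIF2α and REDD1 are compatible with losing about two-thirds of it. Because that limitation rests on little evidence, no deficit will be assumed for either enzyme.

Day-three cultures will receive [³⁵S]methionine/cysteine for two hours in complete, serum-containing medium. Acid-precipitable counts will be normalized to cell number. Relative synthesis will equal (K − B)/(N − B), where K is knockdown, N is non-targeting siRNA, and B is a control given 100 µM cycloheximide 30 minutes before labeling. VARS1 will not count as evidence of specificity if its depletion spares translation.

Any IARS1 deficit will trigger three-day cycloheximide and lactimidomycin titrations spanning that deficit, with drug and medium replaced daily. Phosphorylated ERK, total ERK and their ratio will be reported.

Reproduction of the phenotype will be read as consistent with a translational cause. Failure to reproduce it will argue against general inhibition, without separating selective regulator loss from a non-translational function.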